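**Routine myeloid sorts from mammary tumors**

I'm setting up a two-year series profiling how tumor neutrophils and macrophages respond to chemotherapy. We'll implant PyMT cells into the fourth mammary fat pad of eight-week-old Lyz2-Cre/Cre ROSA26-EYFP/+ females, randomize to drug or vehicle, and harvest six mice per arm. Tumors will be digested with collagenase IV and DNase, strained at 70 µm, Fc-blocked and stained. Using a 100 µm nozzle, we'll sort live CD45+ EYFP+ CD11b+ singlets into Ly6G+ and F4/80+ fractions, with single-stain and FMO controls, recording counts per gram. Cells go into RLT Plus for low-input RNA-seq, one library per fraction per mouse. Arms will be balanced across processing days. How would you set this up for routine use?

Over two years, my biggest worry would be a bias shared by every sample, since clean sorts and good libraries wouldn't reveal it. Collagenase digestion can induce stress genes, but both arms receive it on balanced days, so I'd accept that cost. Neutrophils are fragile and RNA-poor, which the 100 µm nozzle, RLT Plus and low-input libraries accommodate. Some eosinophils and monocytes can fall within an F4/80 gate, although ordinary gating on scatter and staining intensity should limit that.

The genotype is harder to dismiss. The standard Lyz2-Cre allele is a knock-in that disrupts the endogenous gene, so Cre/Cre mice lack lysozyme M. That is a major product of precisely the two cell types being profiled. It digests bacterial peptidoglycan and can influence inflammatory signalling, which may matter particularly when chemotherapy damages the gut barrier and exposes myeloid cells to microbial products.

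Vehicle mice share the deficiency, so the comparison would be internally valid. I'd report that limitation and ask what else the genotype is being trusted to do. Every sorted cell must be EYFP-positive, so are the labelled cells really most of the tumor's neutrophils and macrophages? Nothing here tests that.

Good labelling in blood and two Cre copies would seem reassuring. What reasoning wouldn't predict, but a small amount of experimental data from these mice suggests, is that most neutrophils and roughly half the macrophages inside a mammary tumor can be EYFP-negative. Findings differ among labs and the reason is unsettled, so it needs checking in your tumors. If it holds, you could spend two years profiling and counting an unrepresentative subset whose size might itself change with chemotherapy.

Your antibodies already define the fractions, so I'd sort on surface markers alone. In the first drug and vehicle harvests, measure EYFP within each marker-defined population against a Cre-negative tumor-bearing control. Include lung, where nearly complete alveolar macrophage labelling would confirm that the reporter works.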